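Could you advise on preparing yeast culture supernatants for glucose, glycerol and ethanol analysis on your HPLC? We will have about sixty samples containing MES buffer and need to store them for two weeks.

Chill about 1 mL of culture immediately, spin for five minutes at 13,000 g, and pass the supernatant through a 0.22 µm filter. Freeze it at minus 20 °C in tightly sealed screw-cap tubes with little headspace, keeping a spare aliquot. Two weeks is fine.

Thaw the tubes closed and mix well, since freezing concentrates solutes unevenly. Transfer about 500 µL to capped vials, diluting if needed into the calibration range, typically 0.1 to 20 g/L.

MES is usually manageable on an ion-exclusion column with dilute sulfuric acid, but it gives a refractive index signal. Please send sugar-free medium, with and without the three analytes, beforehand so we can check for overlap. Freeze a mixed standard with your samples to reveal ethanol loss, and include their expected concentrations.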